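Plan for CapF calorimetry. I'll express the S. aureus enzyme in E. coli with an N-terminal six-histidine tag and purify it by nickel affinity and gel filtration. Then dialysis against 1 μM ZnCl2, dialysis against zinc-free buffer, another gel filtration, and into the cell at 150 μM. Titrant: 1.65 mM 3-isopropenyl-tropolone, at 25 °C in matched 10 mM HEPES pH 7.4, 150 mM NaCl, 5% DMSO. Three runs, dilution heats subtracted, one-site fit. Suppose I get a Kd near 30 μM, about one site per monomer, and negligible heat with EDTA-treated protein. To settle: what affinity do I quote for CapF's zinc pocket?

I should quote a Kd of about 30 μM for 3-isopropenyl-tropolone binding to CapF's zinc pocket, with the standard deviation from the three runs and the conditions: 25 °C, 10 mM HEPES pH 7.4, 150 mM NaCl and 5% DMSO. This corresponds to a binding free energy of roughly −6.2 kcal/mol.

The titration suits that affinity. With 150 μM protein, the ratio of site concentration to Kd is about 5, which gives a gently curved but fittable isotherm. The titrant is eleven times as concentrated as the protein, so a typical run reaches about two equivalents and roughly 85% saturation. Matched buffers and subtraction of dilution heats deal with the main background signals.

Could zinc held on the histidine tag be binding the fragment instead? EDTA would strip both tag and pocket, so that control establishes metal dependence without locating the metal. To account for one site per monomer, though, nearly every tag would have to retain a metal ion while the enzyme's own zinc contributed nothing. That is unlikely after exposure to only 1 μM zinc, followed by zinc-free dialysis and gel filtration. A flexible, exposed tag exchanges metal readily and should lose most of it during those steps, whereas the preorganised cupin site should retain it. If both sites were loaded and binding, I would expect a stoichiometry nearer two or a second phase. A small residue of metal on the tags would not appreciably move the fitted Kd.

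One site per monomer and the loss of heat after EDTA are just what chelation of the single cupin zinc predicts, so the value can be reported without cleaving the tag.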